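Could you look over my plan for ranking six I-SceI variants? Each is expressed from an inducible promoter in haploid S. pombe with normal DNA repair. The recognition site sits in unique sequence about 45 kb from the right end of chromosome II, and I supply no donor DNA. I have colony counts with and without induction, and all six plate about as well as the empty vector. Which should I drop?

Most people would drop whichever kills least, but survival here may not report cutting. If nothing distal is essential, degradation can run roughly 20 kb inward to a repeat, which recombines to acquire a new end. Nearly every cut cell can survive. Move the site to lys1, between essential genes and without nearby flanking direct repeats. Confirm cutting and killing, then rank by induced over uninduced colonies, normalized to a no-site control. Lower means more active. This rescue is mapped at only one end, so check your survivors by inward PCR.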